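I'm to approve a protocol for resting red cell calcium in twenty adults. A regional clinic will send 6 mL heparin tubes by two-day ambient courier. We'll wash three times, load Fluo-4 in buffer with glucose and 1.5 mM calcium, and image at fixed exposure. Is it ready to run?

For two days, nothing holds this material still. Active components go on reacting, so what arrives may differ from what was collected. Purified single ribosomes from certain bacteria can turn up paired under the electron microscope, probably because they find partners after separation.

Here the continuing process is metabolism. Warm red cells exhaust their glucose and lose ATP, which probably weakens calcium export. In our buffer they could read high, and I'd report transit damage as the resting level.

So, not yet. I'll request fully filled citrate-phosphate-dextrose-adenine (CPDA) tubes, chilled promptly and shipped at 4°C without freezing. Citrate binds calcium, but barely alters the fresh baseline once cells equilibrate in our buffer. Laboratories' results are mixed, so I'll first compare each pilot donor fresh and at 24, 48 and 72 hours.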